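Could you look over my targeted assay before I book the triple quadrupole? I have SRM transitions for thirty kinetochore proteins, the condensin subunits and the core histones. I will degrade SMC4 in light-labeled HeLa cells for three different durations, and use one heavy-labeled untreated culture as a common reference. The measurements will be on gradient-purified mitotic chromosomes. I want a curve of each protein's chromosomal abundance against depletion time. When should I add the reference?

Most people would spike in reference cells before lysis and normalize to histones afterward. Here that could create a false time course. Chromosomes short of condensin appear fragile, and their recovery may drop to about half that of the reference. Rescaling may then distort proteins whose signal partly comes from co-purifying material. Targeted detection cannot undo either problem.

Add the reference after purification, matched by DNA.

1. Keep only durations that allow roughly 80% mitotic cells, and scale up the depleted cultures.
2. Purify the reference and every time point separately but identically, pooling about three preparations each.
3. Read DNA concentrations by PicoGreen, within the linear range and without SDS.
4. Pair each sample with an equal DNA mass of reference, pipetting target mass divided by concentration.
5. Verify that core histone light/heavy ratios are close to one, then plot log2(protein ratio/H4 ratio).

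Support for this comes from a single cell line, so track your own DNA yield per mitotic cell. Repeat shallow trends with fresh pools, and check important ones by microscopy, since lost chromosomes go unmeasured.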